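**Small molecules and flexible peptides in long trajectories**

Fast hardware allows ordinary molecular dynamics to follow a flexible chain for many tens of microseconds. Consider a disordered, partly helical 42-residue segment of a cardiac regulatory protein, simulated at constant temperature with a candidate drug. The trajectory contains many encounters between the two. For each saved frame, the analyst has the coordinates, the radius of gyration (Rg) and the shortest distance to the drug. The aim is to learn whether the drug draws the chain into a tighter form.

Answering this requires a second simulation containing no drug, called the apo run. It is tempting to use the intervals between encounters instead, but those frames can be roughly 1 Å more expanded than apo despite passing convergence checks. An offset of that size can create the whole appearance of compaction.

One possible cause is that the drug holds on to compact chains, so the remaining frames are disproportionately extended and thinly sampled. Fully equilibrated, noninteracting frames in a large box would agree with apo. Evidence on how commonly they disagree, and in which direction, is limited, so each system needs its own check.

Begin by matching the apo run to the original in force field, box, temperature and approximate length. If it cannot be run, describe the bound and unbound frames without assigning an effect to the drug.

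Next, label as bound every frame with a protein–drug heavy-atom distance below about 6 Å. The size change is

ΔRg = Rg(bound) − Rg(apo).

Estimate each mean's error by blocking, and add the errors in quadrature. A difference inside that uncertainty means no detectable change. For the overall effect at the simulated concentration, substitute the mean of all frames.

Then report how far the unbound mean lies from apo. A discrepancy comparable to the bound–unbound gap disqualifies that gap as evidence of compaction. Independent trajectories test whether it recurs.

Finally, examine size and helicity together, since a steady mean can conceal a growing compact helical population. For every six-residue window, divide its RMSD from an ideal helix by 0.8 Å to obtain x, and sum:

Sα = Σ(1 − x⁸)/(1 − x¹²).

Map F = −RT ln P(Rg, Sα) for the apo and bound ensembles. Count frames that lie within the compact Rg basin and above an Sα cutoff just beyond the main apo minimum. Trust a population difference only if it exceeds its error and survives moving both cutoffs, and present it as a prediction of the force field.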